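Can an estimate be spoiled by something I never estimated? Today's reading on brain perfusion scans says so. Analysts customarily set the signal from cerebrospinal fluid to zero, although tagged water from the blood does reach it. The regression has to put that signal somewhere, so the adjoining cortex appears better supplied than it is.

The general point is that the compartments I allow determine where the error lands. Now for my own job.

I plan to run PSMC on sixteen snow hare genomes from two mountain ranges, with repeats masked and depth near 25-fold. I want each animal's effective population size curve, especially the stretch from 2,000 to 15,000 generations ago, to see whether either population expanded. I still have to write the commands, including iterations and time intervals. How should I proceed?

Time intervals are my compartments, declared before the data have any say, and recent size is my cortical blood flow. An ill-suited division can push one interval's size far too high, and I'd announce an expansion that never occurred.

The imaging remedy suggests simply adding compartments, here by splitting the first interval. But in PSMC that works both ways: one genome loses a false peak, while another of the same species gains one. The likely reason is that flexibility comes at the price of fewer events per parameter, and I can't predict which hares will suffer.

So each gets three otherwise identical runs: the unsplit "4+25*2+4+6", then "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6". I'll pick separately for each hare the one that minimizes single-interval spikes, keeping the unsplit run if all are clean. I'll consider expansion only where a rise covers several intervals and survives the comparison.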